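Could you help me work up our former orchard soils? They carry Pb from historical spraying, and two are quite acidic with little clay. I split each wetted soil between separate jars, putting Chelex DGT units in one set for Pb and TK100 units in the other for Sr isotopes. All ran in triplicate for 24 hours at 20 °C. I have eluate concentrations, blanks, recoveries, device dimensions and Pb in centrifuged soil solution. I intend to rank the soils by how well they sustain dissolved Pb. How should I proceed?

Your design supports the standard calculation. The thing I check in combined Pb and Sr work is which resin supplied the Pb numbers. TK100 sheds protons and seems to liberate Pb from soil surfaces, particularly where buffering is weak, making resupply look several times stronger. Your Pb came from Chelex, and the TK100 units sat in other jars, so their acid could not reach that soil.

1. Inspect the blanks and confirm that Pb in each Chelex eluate is above your quantification limit. Account for any dilution made before analysis.

2. Work out the mass collected, M = ce(Vlayer + Veluate)/fe. With eluate concentration ce in ng/mL and the binding layer and eluate volumes in mL, M is in ng. Use your Chelex Pb recovery, expressed as a fraction, for fe. Subtract the blank mass.

3. Convert this to cDGT = MΔg/(DAt). Enter the combined diffusive gel and filter thickness Δg in cm, the Pb diffusion coefficient D at 20 °C in cm²/s, the window area A in cm², and t as 86,400 s. The answer is in ng/mL, which equals µg/L.

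4. Divide by the same soil's solution Pb, also in µg/L, to obtain R.

5. Report the mean and spread of each triplicate, and rank the soils by R. Avoid separating soils whose differences are within the measurement uncertainty.

6. Interpret the ratios normally. Something near 0.2 indicates limited replenishment, while a value approaching 1 means that the solids nearly keep pace with removal. Show cDGT alongside R, since a soil can sustain a low concentration very well.

7. Take your Sr isotope ratios from the TK100 eluates as planned.

The two acidic soils go through exactly the same steps as the others, and you already have everything needed to finish.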